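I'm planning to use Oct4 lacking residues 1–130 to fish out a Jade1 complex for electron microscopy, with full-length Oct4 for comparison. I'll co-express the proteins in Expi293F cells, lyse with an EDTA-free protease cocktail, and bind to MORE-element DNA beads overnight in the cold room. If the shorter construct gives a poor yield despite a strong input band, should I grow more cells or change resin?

Before either, look at the night your protein spends in unfractionated extract. Enzymes slow down in the cold, but given hours they can still use up a susceptible substrate. Mouse blood on ice can lose most of its arginine that way, probably to arginase. Your input only shows what went in. If the bait is consumed afterwards, you will blame capture and scale up the same loss.

This particular deletion seems prone to selective breakdown during bead binding, although the evidence is thin. The proteasome is the probable culprit, and your cocktail does little against it. Put 20 µg/mL fresh MG-132 into both lysates and every dilution or binding buffer, on top of the cocktail, and cut binding to four hours. Run a small DMSO-only comparison, blotting the whole slurry at both ends of the incubation. If degradation is the trouble, the band should fade with DMSO and persist with MG-132.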